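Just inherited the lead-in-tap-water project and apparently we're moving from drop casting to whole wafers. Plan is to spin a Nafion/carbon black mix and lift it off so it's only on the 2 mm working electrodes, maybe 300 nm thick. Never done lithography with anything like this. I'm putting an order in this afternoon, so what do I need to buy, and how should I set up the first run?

Order 5 wt% Nafion dispersion, your project's existing carbon black (otherwise Vulcan XC-72R), a thick resist giving 15 to 20 µm, such as AZ 4620, and its developer. The mix goes on far thicker than it dries, and deep wells help each disc dry separately so it lifts off without tearing. Thinner resist may work, but test it before relying on it. Add acetone, isopropanol, 5 µm syringe filters, spare wafers, a lead standard and trace-metal-grade acetate buffer reagents. You'll also need a film photomask, with clear electrode discs on an opaque field for that positive resist. Make them about 2.2 mm across.

Keep your drop-casting ratio of carbon to Nafion, and start at 3 to 4% total solids in isopropanol and water. Sonicate cold for 30 minutes and filter just before use. Fine filters would strip out the carbon. Test a drop on processed resist, since alcohol can attack it, and use more water if it does.

Spin blanks at 1000, 2000 and 3000 rpm, then measure across a scratch to find 300 nm. Pattern one wafer, plasma clean briefly, coat, and dry at 80 °C for 5 minutes. Lift off in acetone without sonication, face down in a holder so carbon falls away. Rinse, then anneal at 120 °C for 20 minutes. Wells can hold extra liquid, so measure the finished discs and dilute the mix if they're too thick.

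Compare lead stripping peaks against drop-cast electrodes, as the thinner film may change sensitivity. If the edges tear, spray through a stencil, which works well at 2 mm and avoids resist altogether.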